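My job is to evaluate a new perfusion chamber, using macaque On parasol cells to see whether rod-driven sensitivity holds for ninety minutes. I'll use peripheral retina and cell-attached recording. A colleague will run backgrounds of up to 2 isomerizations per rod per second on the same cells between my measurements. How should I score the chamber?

Bleaching is the obvious worry, but those backgrounds will barely touch the tens of millions of pigment molecules in a rod.

What bothers me more is that someone else will be treating my specimen between readings. Restoring the surroundings needn't restore the organism. Worms raised warm mostly fail to make certain stress granules under a heat shock that works on cooler-raised worms, possibly through acclimation.

My colleague's light could be my rearing temperature. In these cells, dark gain sits slightly below its peak because weak responses are nonlinearly suppressed, and the suppression appears to slacken after exposure. If I scored flashes in darkness, that boost might conceal a decline, and I'd approve a poor chamber.

So I can't follow rundown by going back to darkness. I'll take dark responses once, in fresh tissue before any background, looking for about 4–5 spikes to 0.001–0.002 isomerizations per rod. Straight afterwards I'll measure gain on 0.05 isomerizations per rod per second, then repeat those exact flashes after each of her backgrounds, once gain has settled. My score will be that reference gain relative to its first value.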